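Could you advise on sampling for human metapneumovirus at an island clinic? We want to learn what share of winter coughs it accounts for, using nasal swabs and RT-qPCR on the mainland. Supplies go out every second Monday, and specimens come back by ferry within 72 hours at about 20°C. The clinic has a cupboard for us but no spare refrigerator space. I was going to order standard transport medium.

A cupboard is enough if you stock it with tubes of proteinase K in water. Standard medium is meant to keep virus viable, which you do not need, and it lets RNases from the nose act throughout the crossing. Enzyme added on the mainland would miss that entire period.

1. Before each supply run, dilute 1 mL of 20 mg/mL proteinase K to 50 mL with nuclease-free water and divide it into 1 mL portions. It should stay active until the next delivery. Resist adding a Tris, EDTA, Tween and DTT mixture, which can shorten its life.
2. Ask staff to put each swab directly into a portion and seal it.
3. On the day of arrival, heat the still-sealed specimens for 30 minutes at 37°C, followed by 30 minutes at 75°C. Assume they remain infectious until this is validated on your equipment.
4. Extract the RNA and amplify it.

Three days is the edge of the limited evidence, which concerns SARS-CoV-2. Before relying on it, check that weak metapneumovirus controls in nasal fluid hold their Cq for 72 hours in two-week-old tubes, and confirm agreement with an accepted method using duplicate patient swabs.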